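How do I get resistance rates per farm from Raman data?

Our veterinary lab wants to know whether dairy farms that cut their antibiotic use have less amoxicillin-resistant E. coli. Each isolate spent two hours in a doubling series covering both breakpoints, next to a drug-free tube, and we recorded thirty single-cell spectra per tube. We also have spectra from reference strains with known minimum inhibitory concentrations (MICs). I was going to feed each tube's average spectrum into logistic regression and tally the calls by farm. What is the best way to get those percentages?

Call every cell separately with a nonlinear classifier, then let the cells vote on their tube. Near the MIC, some susceptible cells gain nucleic-acid signal and lose protein signal, some do the opposite, and others look untreated. Averaging cancels much of that response, so susceptible isolates can pass as resistant and inflate your farm rates. Logistic regression on single cells also struggles, because one flat boundary cannot cut both tails away from the middle.

1. Background-correct and normalise the spectra over 650–1750 cm⁻¹. For every cell, controls included, calculate d = x − mean(controls), using controls of the same isolate and day.

2. Run principal component analysis on the reference differences and draw histograms of the leading scores. Look for two tails, with extra variance at 783, 1240, 1483 and 1574 cm⁻¹ (nucleic acids) and 1125 and 1443 cm⁻¹ (protein). Keep both tails.

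3. Label susceptible reference cells "no effect" if untreated and "effect" if given inhibitory doses, even when they look unchanged. Save resistant strains and lower doses for testing.

4. Fit a support vector machine to the full differences with the kernel exp(−γ‖d−d′‖²), tuning γ and cost inside the training folds.

5. Take each tube's majority. Start at about eleven treated cells and eleven controls, and subsample both groups to see whether you need more.

6. Report susceptible if "effect" wins at the susceptible breakpoint, and resistant if "no effect" wins at the resistant breakpoint. The dose where the vote flips estimates the MIC, with erratic votes likely just beneath it.

7. Validate on withheld days and, if possible, strains. Resistant references should vote "no effect" below their MICs.

Then tally by farm, listing unresolved isolates separately. Support for this method comes from very few strains, and its gain over averaging is unmeasured, so run your original pipeline on identical folds and check some farm isolates by broth dilution.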